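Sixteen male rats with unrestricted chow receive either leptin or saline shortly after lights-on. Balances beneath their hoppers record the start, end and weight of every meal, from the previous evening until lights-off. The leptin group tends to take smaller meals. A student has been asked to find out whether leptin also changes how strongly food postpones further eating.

Question 1: Why is interval divided by meal size misleading here?

Answer: It ignores food remaining from earlier meals and counts baseline waiting as satiety, flattering small meals.

Question 2: What should replace meal size?

Answer: Use estimated gut fullness at meal end. Starting empty after a long pause, update it as x = max(0, √(previous x) − k × gap/2)² + grams, where gap is time since eating and k is a shared emptying constant.

Question 3: How are the groups compared?

Answer: Fit interval = a + b × x, with rat as a random effect. Compare b, the delay per gram, and predicted intervals at equal fullness.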